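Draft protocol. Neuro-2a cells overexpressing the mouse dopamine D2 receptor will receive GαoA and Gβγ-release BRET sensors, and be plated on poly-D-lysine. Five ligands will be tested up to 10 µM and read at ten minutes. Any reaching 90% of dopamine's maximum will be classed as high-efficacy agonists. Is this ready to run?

Comments. The classification rests on one very permissive condition, and wherever little activity suffices, weak and strong look alike. Cold detergent, for instance, leaves both loosely and firmly raft-associated proteins insoluble, whereas moderate warmth separates them. Here, surplus receptors could lift poor agonists over your threshold.

In HEK293 cells, GαoA BRET can bring very weak D2 agonists to dopamine's full maximum. Reports differ between labs, so suspect this in Neuro-2a and amend the draft to test it.

1. Add aripiprazole as a weak agonist control.
2. If it matches dopamine, classify by Gαi1 activation or arrestin recruitment, also at ten minutes.
3. Base any bias claim on operational-model log(τ/KA) values, normalised to dopamine and compared across pathways.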